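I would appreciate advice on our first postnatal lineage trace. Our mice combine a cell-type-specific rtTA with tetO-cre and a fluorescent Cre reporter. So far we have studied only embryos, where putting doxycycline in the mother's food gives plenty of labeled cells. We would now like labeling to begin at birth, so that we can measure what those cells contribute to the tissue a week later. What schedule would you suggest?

Use plain food until delivery. On that day, weigh every newborn and inject it with doxycycline, 100 mg/kg intraperitoneally. Follow with 625 mg/kg doxycycline food for the mother until you take tissue.

The injection matters because suckling pups probably receive too little drug from milk, and weak induction makes a lineage look smaller than it is. Injecting the mother would still rely on milk.

This advice rests on limited experience in lung mesenchyme, and maternal dosing may be enough elsewhere. Pilot both routes and score reporter coverage among cells expressing your driver.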